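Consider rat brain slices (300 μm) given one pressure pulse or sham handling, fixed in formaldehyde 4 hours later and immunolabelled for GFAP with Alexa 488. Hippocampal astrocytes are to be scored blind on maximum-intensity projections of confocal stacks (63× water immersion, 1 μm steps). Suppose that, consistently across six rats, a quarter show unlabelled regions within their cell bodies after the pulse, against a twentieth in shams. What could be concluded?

My first thought is that projection could superimpose processes and enclose false holes. Shams share that artefact, but it cancels only if cell shapes are similar, and the pulse might alter them. Still, overlap would have to rise enough to add a fifth of all cells, specifically over cell bodies. Maximum projection more readily fills real holes with signal from above and below, so I doubt it explains a fivefold difference. The original optical sections would show this directly.

I also wonder about what the darkness represents. GFAP marks filaments, leaving the nucleus and much cytoplasm unlabelled. Swelling or filament rearrangement after the pulse could make those spaces conspicuous without any vacuole forming. That could account for much of the difference, but it would still be a response to the pulse. Slicing injury and fixation are shared, and plausibly account for the sham rate, assuming that imaging depths match.

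I would conclude that the pulse alters GFAP distribution in a subset of hippocampal astrocytes by four hours, consistent with acute structural injury. I couldn't yet call the regions vacuoles, membrane tears or signs of death. Orthogonal views with a nuclear stain and a cytoplasmic marker would help establish what they are.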